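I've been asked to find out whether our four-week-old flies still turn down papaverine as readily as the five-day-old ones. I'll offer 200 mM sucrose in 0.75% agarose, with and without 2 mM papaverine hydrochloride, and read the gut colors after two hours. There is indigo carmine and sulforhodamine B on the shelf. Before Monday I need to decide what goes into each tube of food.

My habit would be to swap dyes, but papaverine food seems to make indigo carmine less visible with time. Blue papaverine meals might go unseen, and I'd mistake that for refusal. Averaging wouldn't remove the mistake.

So both ages get 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain food, on every test plate. That leaves dye preference tangled with food choice. I'll make a third tube, red sucrose alone, and run it against the blue sucrose to estimate dye preference at each age.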